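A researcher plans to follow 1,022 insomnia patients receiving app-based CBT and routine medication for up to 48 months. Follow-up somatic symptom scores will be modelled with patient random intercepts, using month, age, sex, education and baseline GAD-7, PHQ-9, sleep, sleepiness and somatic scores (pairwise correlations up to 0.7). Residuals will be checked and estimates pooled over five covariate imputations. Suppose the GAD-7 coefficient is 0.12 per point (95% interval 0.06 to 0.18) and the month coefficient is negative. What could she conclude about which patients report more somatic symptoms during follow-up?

The baseline scores correlate at up to 0.7, so anxiety and depression carry overlapping information, and collinearity could make their separate coefficients unstable. A correlation of 0.7 between two predictors gives a variance inflation factor of about 2, which widens standard errors by roughly 40%. Overlap with the other scores may add to that, but 1,022 patients provide ample information for so few predictors. Collinearity also does not bias the coefficient, and its cost in precision is already included in the reported interval. At 0.06 to 0.18, that interval is well clear of zero, so both scores can stay in the model.

She can conclude that patients who are more anxious at baseline report more somatic symptoms during follow-up, compared with patients of the same age, sex and education who started with the same depression, sleep, sleepiness and somatic scores. Each extra GAD-7 point is associated with a somatic score 0.12 points higher on average. A five-point difference, about one severity band, therefore corresponds to 0.6 points (95% interval 0.3 to 0.9), a modest gap between individual patients.

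The negative month coefficient means that somatic scores tend to fall over follow-up in this treated cohort. The model describes anxious patients as sitting somewhat higher along that shared downward course. Higher baseline anxiety is thus an independent prognostic marker of somatic symptom burden in these patients.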